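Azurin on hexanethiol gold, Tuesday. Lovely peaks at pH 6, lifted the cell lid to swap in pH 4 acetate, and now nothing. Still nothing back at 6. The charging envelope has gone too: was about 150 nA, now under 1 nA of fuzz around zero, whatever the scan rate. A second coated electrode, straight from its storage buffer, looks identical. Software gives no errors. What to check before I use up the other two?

You've almost certainly lost an electrical connection, probably when you lifted the lid. Dead or desorbed azurin would still leave the charging envelope, and a damaged thiol layer would usually enlarge it. Keep the other two electrodes in storage.

Check these in order, with the cell switched off before moving any leads:

- The working lead may have slipped off or broken inside its insulation, which best fits near zero current without an overload warning. Reseat both ends, clip onto clean metal, and check continuity while flexing it.
- The counter electrode may be disconnected or above the liquid. Check its lead the same way, and make sure the lid seats low enough to immerse all three electrodes, with no bubble covering the gold.
- The reference may have a loose contact or a bubble at its frit. This more often gives overloads or wild currents, but tap out any bubbles and top it up.

The quickest way to split the problem is a dummy cell, using the same cables. Alternatively, put a 10 MΩ resistor between the working lead and the joined counter and reference leads. A sweep of ±0.5 V should give a straight line reaching ±50 nA. If it doesn't, confirm that the cell is enabled and the channel and current range are right, restart the instrument, then swap the cable. If it still fails, borrow another potentiostat.

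If the resistor passes, run bare gold in your buffer. No envelope there points to the electrode holder, immersion or the other electrodes, so substitute them one at a time.

Once the envelope returns, retest both used electrodes at pH 6, starting with the second, which may well be fine. Keep them wet meanwhile. If only the first lacks peaks, try reloading it with azurin, or recoat it if its envelope has grown substantially. For future swaps, tape the cables down and exchange buffer by syringe through a port.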